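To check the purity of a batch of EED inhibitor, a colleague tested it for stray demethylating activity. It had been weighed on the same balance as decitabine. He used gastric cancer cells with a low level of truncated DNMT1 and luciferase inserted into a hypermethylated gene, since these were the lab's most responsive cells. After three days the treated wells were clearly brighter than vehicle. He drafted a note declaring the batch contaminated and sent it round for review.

The signal does not establish contamination, because a pure EED inhibitor could produce it. His test assumes that a methylated gene stays off until it loses methylation. That generally holds with intact DNMT1. When the protein is scarce and truncated, blocking EED, EZH2 or class I HDACs can be enough for induction of about tenfold or more. The likely, though unproven, reason is that the remaining DNMT1 preserves methylation but makes a poor scaffold for repressors.

The deciding measurement is promoter bisulfite sequencing. He should treat cells for 72 hours with vehicle, the suspect batch, an unopened batch and decitabine, using dose series. He should then compare both methylation and the ratio of treated to vehicle luminescence. If the two batches induce alike and only decitabine lowers methylation, the assay gives no reason to discard anything.

This sensitivity is known from a single colorectal background, so he should check it in his gastric line by including its parent. For future checks, a UHRF1-hypomorphic reporter may be more selective for demethylation.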